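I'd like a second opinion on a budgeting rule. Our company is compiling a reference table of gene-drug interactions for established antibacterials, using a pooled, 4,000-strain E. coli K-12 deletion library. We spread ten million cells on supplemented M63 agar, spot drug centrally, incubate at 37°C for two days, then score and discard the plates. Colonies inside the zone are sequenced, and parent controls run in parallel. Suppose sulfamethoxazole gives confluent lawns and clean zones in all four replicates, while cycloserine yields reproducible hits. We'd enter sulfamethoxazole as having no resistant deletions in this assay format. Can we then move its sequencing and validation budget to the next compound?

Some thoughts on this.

Ten million cells gives about 2,500 per strain on each plate, so four replicates should sample the library well. Confluent lawns show that the medium supports growth, and clean zones argue against supplements or carried-over metabolites seriously antagonising the sulfonamide. The cycloserine hits show that the workflow can recover resistant mutants, although loss of uptake can give large, immediate resistance to that drug, which makes it an easy test.

Sulfamethoxazole behaves differently. It is mainly bacteriostatic, so a clear zone can still contain living cells. Deletions are unlikely to remove its essential target, and I would expect them instead to give partial relief by altering folate supply or demand. Such mutants may grow slowly under the drug, especially on a defined medium, and be invisible at two days.

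The plate also keeps changing after it is scored. The drug spreads and its central concentration falls, while the surrounding lawn can release metabolites, potentially including p-aminobenzoate, that ease the block. Partially resistant cells could then form colonies ahead of the parent. Discarding the plates at two days would remove those candidates, and all four replicates would share the same blind spot. The proposed entry would be literally true for that endpoint, but could easily be read as a biological negative.

I think late, reproducible colonies are a substantial possibility, though I cannot be sure they will appear, and finding out costs little more than incubator space. I would hold the budget for now and keep these same plates, protected from drying, for seven to ten days alongside the parent controls. If the library plates develop excess colonies, I would sequence them and retest the recurring deletions individually, since late growth can also reflect drug decline or spontaneous mutation. If they stay clean or match the parent, I would move the money and record that no resistant deletions were detected over the stated incubation.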